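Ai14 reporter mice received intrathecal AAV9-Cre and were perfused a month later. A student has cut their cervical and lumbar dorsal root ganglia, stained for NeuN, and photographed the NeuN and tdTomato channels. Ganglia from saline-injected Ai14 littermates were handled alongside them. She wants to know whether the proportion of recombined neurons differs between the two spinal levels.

**1. When does counting fluorescent protein miss neurons after this kind of injection?**

It can miss them when there is too little protein per cell to stand out from background, even with antibodies. Virally delivered GluCl bearing a fluorescent tag is one such construct, and in situ hybridisation for the tag's transcript is then the better readout.

**2. Does that concern apply to her sections?**

It does not. In Ai14 mice, recombination permanently switches on soluble tdTomato from a strong promoter in the genome. A recombined neuron therefore fills with abundant reporter even if it made only a modest amount of viral Cre. Her existing images are suitable for counting.

**3. How should she make the comparison?**

She should outline NeuN-positive cells while blind to spinal level and apply one tdTomato threshold, set above unlabelled neurons, to images taken with matching settings. For each mouse and level, she divides red neurons by total neurons, then compares lumbar and cervical fractions as paired observations. The saline group shows any labelling that occurs without virus.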